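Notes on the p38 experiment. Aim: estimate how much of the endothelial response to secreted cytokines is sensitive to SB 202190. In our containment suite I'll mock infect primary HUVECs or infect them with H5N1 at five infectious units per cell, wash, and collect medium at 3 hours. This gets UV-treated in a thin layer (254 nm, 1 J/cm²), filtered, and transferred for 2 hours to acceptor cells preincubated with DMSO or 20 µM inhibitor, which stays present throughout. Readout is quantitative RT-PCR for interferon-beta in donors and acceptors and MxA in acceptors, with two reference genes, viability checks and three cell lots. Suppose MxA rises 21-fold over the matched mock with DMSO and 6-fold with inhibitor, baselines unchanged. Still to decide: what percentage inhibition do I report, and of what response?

The MxA assay measures transcript accumulated in the acceptors, mainly in response to type I or III interferon. The question is whether something else in the medium could give a 21-fold rise within 2 hours if no cytokine had been secreted.

Live virus is the obvious candidate. However, the donors are washed, 3 hours precedes substantial progeny release, and 1 J/cm² in a thin layer is far above the dose needed to inactivate influenza. Filtration adds little protection, but the other steps make meaningful infectious carryover unlikely. Inactivated particles or viral RNA could still be sensed, yet these should be scarce after washing and would induce MxA largely by first inducing interferon, for which there is little time. Without donor cytokines, MxA should stay near mock levels. Interferon-beta induction in donors with little in acceptors would support that reading.

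UV could also damage cytokines or generate photoproducts. The matched mock accounts for photoproducts, and both acceptor groups receive the same irradiated medium, so cytokine loss would weaken their common stimulus without creating the difference between them. Unchanged baselines, together with satisfactory viability and reference genes, would likewise argue against general transcriptional suppression.

The calculation should remove the baseline, because a onefold value represents no induction. The response falls from 20 units above mock to 5, giving 100 × (21 − 6)/(21 − 1) = 75%. The alternative of 71% describes total transcript, including its basal level.

The result to report is 75% inhibition by 20 µM SB 202190 of MxA mRNA induction in HUVECs exposed for 2 hours to UV-treated medium from infected cells, calculated per lot. This is reasonably interpreted as a response to secreted factors, most likely interferon. Since only acceptors received the drug, it concerns responsiveness to those factors, and it applies to MxA without quantifying the whole cytokine response or proving p38 specificity.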